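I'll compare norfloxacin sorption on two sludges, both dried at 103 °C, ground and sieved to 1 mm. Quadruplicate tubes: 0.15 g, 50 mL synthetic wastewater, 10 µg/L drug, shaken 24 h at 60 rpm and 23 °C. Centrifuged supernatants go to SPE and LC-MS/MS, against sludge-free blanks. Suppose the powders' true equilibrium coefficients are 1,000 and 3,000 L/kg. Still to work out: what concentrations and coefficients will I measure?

Your tubes contain 0.003 kg/L of solids, so the equilibrium concentration is 10 µg/L divided by (1 + 0.003 Kd). If you missed that despite good blanks and tight replicates, I would first suspect incomplete diffusion into the grains. Halving the coefficients would require supernatants of 4.0 and 1.8 µg/L. Dense, full-millimetre grains could lag that much, but your sieve sets only the upper size, and ground sludge contains many finer particles that swell on wetting. For a radius of 0.1–0.2 mm and a rough effective diffusivity of 10⁻⁹ cm²/s, the characteristic uptake time is about 3–11 hours, shortened further as the solution depletes. I would expect only a modest shortfall at 24 hours, which a 48-hour tube could confirm.

Sludge-free blanks also cannot see norfloxacin already in the powders. Your spike equals 3.3 mg/kg, and some sludges carry comparable amounts, although only the exchangeable part counts. An exchangeable 1 mg/kg would lower your coefficients to about 700 and 2,200 L/kg, while 0.1 mg/kg would hardly matter. Nothing you describe indicates heavy contamination, but include an unspiked tube of each sludge and subtract whatever it releases.

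You should most likely measure about 2.5 µg/L for the weaker sorbent and 1.0 µg/L for the stronger, corresponding to 75% and 90% removal. Those give coefficients near 1,000 and 3,000 L/kg, perhaps slightly low, with the roughly threefold difference clearly resolved.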